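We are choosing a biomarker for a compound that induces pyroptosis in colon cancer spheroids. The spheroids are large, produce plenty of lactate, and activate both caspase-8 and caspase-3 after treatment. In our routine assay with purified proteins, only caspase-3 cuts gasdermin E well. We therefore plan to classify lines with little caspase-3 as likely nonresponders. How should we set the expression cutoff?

Heavy lactate production in large spheroids suggests that the dying cells may be more acidic than your assay buffer. That could change which marker you need. Although caspase-8 looks poor on gasdermin E under routine conditions, it cuts considerably better at pH 6.5 and seems to bypass caspase-3 when cells acidify. Your cutoff could exclude lines that would respond.

Start by measuring intracellular pH in treated spheroids with a calibrated sensor, including cells in the interior. Next, digest 2 µM gasdermin E with 100 nM caspase-8 at pH 7.4, 7.0 and 6.5, extending the range if your readings require it. Collect samples at 0, 30 and 120 minutes alongside enzyme-free tubes. Include inhibitor and D270A controls at pH 6.5.

Both caspases cut at Asp270, so spheroid blots cannot tell you which was responsible. Knock down each separately and measure cleavage and lysis under your compound. This matters because the bypass has little evidence behind it and may depend on the stimulus. Set a caspase-3 cutoff only if the response requires caspase-3. If it requires only caspase-8, evaluate that enzyme together with gasdermin E.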